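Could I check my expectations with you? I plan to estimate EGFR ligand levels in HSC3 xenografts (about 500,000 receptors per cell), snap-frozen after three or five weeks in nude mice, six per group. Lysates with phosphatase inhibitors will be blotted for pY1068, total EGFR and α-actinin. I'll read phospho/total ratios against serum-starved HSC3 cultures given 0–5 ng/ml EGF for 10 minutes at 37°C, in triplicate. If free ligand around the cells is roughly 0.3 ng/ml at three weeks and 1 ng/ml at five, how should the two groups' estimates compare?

Let me start with occupancy. Your concentrations are about 0.05 and 0.17 nM EGF, below the roughly nanomolar dissociation constant of most receptors. Only a small minority will be occupied, so pY1068 should rise nearly in proportion to ligand.

Would continuous exposure spoil the comparison with a ten-minute standard? That would require substantial receptor depletion or much less phosphorylation per occupied receptor. Strong downregulation is mainly a feature of high occupancy, whereas here most of the 500,000 receptors remain unengaged, and synthesis and recycling replenish the surface. Phosphates turn over within seconds to minutes, so the signal tracks current binding, and dividing by total EGFR allows for modest receptor loss. Both groups are also chronically exposed, so any remaining calibration offset should largely cancel between them.

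I'd expect the five-week estimate to be roughly three times the three-week one, at around 1 versus 0.3 ng/ml in EGF equivalents, with more relative scatter in the fainter three-week signal.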